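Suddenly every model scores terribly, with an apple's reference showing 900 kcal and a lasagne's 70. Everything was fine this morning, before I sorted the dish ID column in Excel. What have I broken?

You almost certainly sorted the ID column on its own, leaving the other columns where they were. Each ID now sits beside another dish's calories, so every model is being marked against shuffled answers. The models themselves should be fine.

Save a copy of the file as it stands before trying anything. If the workbook is still open, press Ctrl+Z until you are back before the sort, which usually works even after saving. Otherwise, restore this morning's version from OneDrive, SharePoint, Dropbox, Git or a backup, or download the original labels again. Sorting a second time won't help, because Excel keeps no record of which cells belonged together.

If there is no earlier copy, the other columns should still be in their original order, so you only need the old sequence of IDs. An earlier predictions file or log may preserve it, provided it was written in sheet order and covers every row. Paste that sequence over the sorted column. Failing that, rebuild the table from the source records, since matching dishes by plausible calories will leave hidden errors.

To confirm the repair, check the apple, the lasagne and about ten other dishes against their photos, then rescore one model's saved predictions. You should get exactly this morning's result. If the sheet looks right but the scores are still bad, your script is probably pairing predictions and references by row position, so make it join on dish ID. Rerun anything produced since the sort, including any training that read the damaged file.

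Next time, click a single cell in the table before using Data, then Sort, and choose "Expand the selection" if prompted. Remove any blank columns first, as they can make Excel sort only part of the table. It's also worth keeping the master file read-only and importing IDs as text, because Excel can strip leading zeros and alter numbers longer than 15 digits.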